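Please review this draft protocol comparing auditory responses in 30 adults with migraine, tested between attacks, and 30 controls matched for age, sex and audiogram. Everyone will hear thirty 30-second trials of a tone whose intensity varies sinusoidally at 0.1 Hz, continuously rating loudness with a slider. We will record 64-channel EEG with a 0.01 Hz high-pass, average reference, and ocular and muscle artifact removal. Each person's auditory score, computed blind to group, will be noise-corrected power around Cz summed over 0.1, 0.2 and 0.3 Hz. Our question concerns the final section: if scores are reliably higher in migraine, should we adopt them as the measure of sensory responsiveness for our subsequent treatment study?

Your matching makes hearing loss, age and sex unlikely explanations for a difference, and blind scoring protects against analyst bias. The 0.01 Hz high-pass preserves the frequencies of interest, and each trial contains three complete cycles. Sweat drift and spontaneous blood pressure waves occupy this band, but noise correction should reduce their contribution insofar as they are independent of the stimulus.

What remains is activity that follows the stimulus rhythm. Calling that auditory works when sound is the only thing repeating at that rate, as in passive listening. Your participants, however, also anticipate, judge and move a slider on the same ten-second cycle. Cz lies over the supplementary motor region, close to where slow movement-related and anticipatory potentials are largest. Slider position follows 0.1 Hz, while speed and reversals recur at 0.2 Hz, so these potentials fall directly into your score.

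Artifact removal will not separate them, because they are real cortical signals. Noise correction will retain them because they are locked to the stimulus, and thirty trials will simply measure them more precisely. Nor can you assume that they cancel between groups. People with migraine may find the loud phases more aversive and make larger or more carefully controlled movements. That could yield a reliably higher score with identical auditory cortical responses. Adjusting for slider movement afterwards would be ambiguous, since movement is also your measure of perceived loudness.

This matters especially in a treatment study, where a drug causing sedation or motor slowing could lower the score and appear to normalise sensory responsiveness.

I would not adopt the score on the strength of this comparison, because there is a substantial risk that it measures the tracking task. Add counterbalanced blocks with the same sounds and no slider or rating requirement, keeping loudness ratings in separate blocks. If the group difference persists during passive listening, take that version of the score into the treatment study.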